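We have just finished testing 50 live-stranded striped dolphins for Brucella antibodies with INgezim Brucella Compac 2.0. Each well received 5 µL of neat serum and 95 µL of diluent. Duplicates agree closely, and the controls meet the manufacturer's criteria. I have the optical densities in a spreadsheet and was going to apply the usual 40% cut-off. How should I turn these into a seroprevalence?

Apply the 40% cut-off to the readings you have, just as you intended. Average each pair of wells, calculate 100 × (1 − sample optical density / negative control optical density), and count the animals reaching the threshold. Divide that count by 50 and attach an exact binomial 95% confidence interval.

This kit inflates dolphin seroprevalence when serum is loaded at the livestock dilutions of 1:5 or 1:10, probably because so much serum interferes nonspecifically with antibody binding. Your volumes already give a final dilution of 1:20, which is the recommended starting point for dolphins. That source of error therefore gives you no reason to repeat the plates, raise the threshold or discount any positives. Diluting further would only risk losing infected animals.

State the dilution in your methods, and note that it remains provisional because the supporting evidence is limited. Dolphin sera of known status would let you check it if they become available. Present the result as antibody prevalence among the stranded animals you sampled. Establishing infection in any individual requires culture and PCR.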